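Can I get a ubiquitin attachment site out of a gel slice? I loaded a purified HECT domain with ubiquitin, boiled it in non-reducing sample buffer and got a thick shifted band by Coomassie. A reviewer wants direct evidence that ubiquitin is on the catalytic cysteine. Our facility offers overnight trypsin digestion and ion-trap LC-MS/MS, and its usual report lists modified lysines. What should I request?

Request that digest without DTT or iodoacetamide, and have them search for 114.0429 Da on cysteine, serine and threonine too, since a lysine search cannot find your site. With a thick band, enough thioester can survive boiling and digestion for identification. Evidence is limited, so submit a charged E2 and its active-site serine mutant as survival checks. Require accurate mass, site-localising fragments and no signal without ATP. Heat and prolonged mild alkali can still cause losses. If nothing appears, denature in SDS at room temperature and consider a short pH 5 digest.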